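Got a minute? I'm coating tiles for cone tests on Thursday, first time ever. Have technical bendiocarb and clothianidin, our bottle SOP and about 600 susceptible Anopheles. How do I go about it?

I'd make Thursday a range finder on glazed tiles. Bendiocarb's bottle dose transfers roughly by area, but clothianidin is far weaker on tiles, so its bottle recipe can make susceptible mosquitoes look resistant.

1. On Wednesday, mark 12 cm circles (113 cm²) on clean, dry tiles. Practise spreading plain acetone first, as it runs quickly.
2. Working gloved in a fume hood, dissolve bendiocarb in acetone and clothianidin in acetone with 2,000 ppm MERO. Without MERO, clothianidin crystallises and is poorly picked up, and even the usual bottle level of 800 ppm leaves it weak on tiles.
3. Prepare each at 2.3, 23, 230 and 2,300 µg/mL, keeping MERO constant. At 0.5 mL per circle, these give about 0.1, 1, 10 and 100 mg/m².
4. Coat two tiles per dose, spiralling inwards, plus acetone and acetone/MERO controls to check your colony tolerates the diluents. Dry flat overnight in the dark.
5. Run two cones per tile for 30 minutes, each with ten non-blood-fed females aged two to five days. That uses 400, leaving 200 for follow-up if your 600 are all female. Keep a separate aspirator for controls.
6. Hold with 10% sugar at 27°C and about 80% humidity. Score knockdown at 60 minutes and mortality at 24 hours, continuing daily to 120 hours for clothianidin and controls.

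Apply Abbott's correction for control mortality of 5 to 20%, and repeat above that. Next time, use closer doses around the 50% kill, keeping MERO, volume and timings fixed. If you want to mimic sprayed walls, use formulated products on mud or cement instead.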